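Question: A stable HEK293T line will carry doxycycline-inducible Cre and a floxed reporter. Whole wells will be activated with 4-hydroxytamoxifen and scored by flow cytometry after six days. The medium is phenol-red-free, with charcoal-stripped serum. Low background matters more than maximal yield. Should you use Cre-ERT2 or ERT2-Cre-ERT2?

Model answer: Stray activation by serum oestrogens is of little concern, since the serum is stripped and ERT2 barely responds to them anyway.

The second construct restrains an enzyme at both ends, which invites the question of whether it can be released. If each restraint must be cut off, and cutting is inefficient, few molecules lose both. That may be why Cre flanked by photocleavable PhoCl and ERT2 can change colour without recombining, and why light control is better served by one PhoCl ahead of two ERT2 domains.

That explanation requires cleavage, however, and these wells receive a ligand. It remains available to bind both domains, and the fusion enters the nucleus intact. Ligand activation of doubly flanked Cre is well established, and generally gives lower background than the single fusion.

Choose ERT2-Cre-ERT2. Induce it, add 4-hydroxytamoxifen in the usual way, and score the reporter against vehicle-treated wells.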